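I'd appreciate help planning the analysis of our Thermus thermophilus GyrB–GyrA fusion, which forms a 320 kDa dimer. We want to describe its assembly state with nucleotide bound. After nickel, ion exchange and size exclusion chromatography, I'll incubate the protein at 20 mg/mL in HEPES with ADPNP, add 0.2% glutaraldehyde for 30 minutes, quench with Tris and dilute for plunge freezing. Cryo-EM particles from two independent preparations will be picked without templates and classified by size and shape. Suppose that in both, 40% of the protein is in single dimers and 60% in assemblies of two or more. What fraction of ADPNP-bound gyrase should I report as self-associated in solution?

If I reported 60% and it proved wrong, where would the error have entered? Independent preparations and template-free picking guard against a bad batch and template bias, but both samples pass through the same fixation. Size exclusion came before it, and without nucleotide.

So I need to know how easily glutaraldehyde could join unassociated dimers. At 20 mg/mL, the dimer is about 60 µM, giving an average spacing of roughly 30 nm for particles perhaps 15 to 20 nm long. They collide constantly. Glutaraldehyde at 0.2% is about 20 mM, or some 300 molecules per dimer, and has 30 minutes to make passing contacts permanent. Quenching and dilution cannot undo those links. This could readily account for most or all of the 60%, and would reproduce in both preparations.

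I wouldn't report any solution fraction from these data. The 60% describes only the crosslinked sample on the grid, and the true value could be near zero. I'd measure unfixed protein with ADPNP by sedimentation velocity or SEC-MALS across a concentration series, with static light scattering if 20 mg/mL itself matters, and quote the fraction at a stated concentration. For cryo-EM, I'd omit fixation or fix at roughly 0.1 to 0.5 mg/mL, where I expect mostly single dimers.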